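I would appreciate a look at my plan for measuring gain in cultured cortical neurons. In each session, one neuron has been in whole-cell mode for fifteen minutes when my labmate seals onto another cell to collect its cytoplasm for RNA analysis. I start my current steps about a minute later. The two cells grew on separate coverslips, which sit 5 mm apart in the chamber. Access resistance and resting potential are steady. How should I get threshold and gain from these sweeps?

Your timing is fine, and the standard analysis applies. A fresh seal calls for a 5-to-10-minute delay when it is made on the measured neuron or a nearby one in the same network. It provokes a calcium wave, apparently carried by gap junctions, that leaves responding cells unusually excitable. Your labmate's cell is on a separate coverslip millimeters away, so the wave has no cellular path to yours. Your neuron has also had fifteen minutes to recover from its own seal.

1. Apply your normal quality limits for access resistance, bridge balance and resting potential.
2. Count the spikes in each step and divide by its duration to get the firing rate.
3. Plot rate against injected current. The slope of the rising, roughly linear portion is the gain, in Hz/pA.
4. Take threshold from the first spike at the smallest effective current, using one fixed criterion, such as the voltage where the upstroke exceeds 20 mV/ms.
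5. Report one threshold and one gain per neuron, and account for culture batch when comparing groups.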